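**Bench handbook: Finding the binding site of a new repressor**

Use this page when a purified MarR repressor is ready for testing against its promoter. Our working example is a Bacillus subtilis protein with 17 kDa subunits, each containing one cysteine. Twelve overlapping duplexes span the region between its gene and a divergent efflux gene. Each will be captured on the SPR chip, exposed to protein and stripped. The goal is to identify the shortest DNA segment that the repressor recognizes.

A quick run in plain HBS-EP+ could wrongly suggest that this repressor coats the whole promoter. Without reductant, its cysteine may cross-link dimers, and their combined mass can swamp the operator's signal.

1. **Count every cysteine in the construct.** Residues that cannot meet inside a dimer may still reach another dimer. Only cysteine-free proteins can skip the reductant.
2. **Purify in 1 mM TCEP.** This protects the stock, although diluted samples need their own supply of reductant.
3. **Use fresh 1 mM DTT from the very first injection.** Add it to 10 mM HEPES (pH 7.4), 150 mM NaCl, 3 mM EDTA and 0.05% Tween 20, for both running and dilution. This step matters most because specificity may be visible only with reduced protein.
4. **Test 10, 100 and 1,000 nM, with an unrelated control probe.** The bound fraction at concentration C is C/(C + KD), so low doses alone can miss weak operators.
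5. **Normalize the reference-subtracted signal near the injection's end.** Divide by Rmax and multiply by 100, where Rmax = captured DNA response × (dimer mass/probe mass) × 0.78. One dimer per probe gives 100%, so much higher values suggest multimers or additional sites.
6. **If everything binds, pre-reduce the stock and repeat with new DTT, altering nothing else.** Do this before trying less protein, more salt or competitor, none of which reverses oxidation. If reduction has no effect, look into charge-driven binding, aggregates and the chip surface.
7. **Compare reduced, untreated and peroxide-treated protein on a nonreducing SDS gel.** Larger bands lost on reduction indicate disulfides. Check binding in both states as well, because the multimer explanation is an inference from one protein, and some relatives leave DNA when oxidized.
8. **Trim and align the positive duplexes.** The sequence they all require marks the operator. Claims about redox regulation need separate transcript measurements in cells.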